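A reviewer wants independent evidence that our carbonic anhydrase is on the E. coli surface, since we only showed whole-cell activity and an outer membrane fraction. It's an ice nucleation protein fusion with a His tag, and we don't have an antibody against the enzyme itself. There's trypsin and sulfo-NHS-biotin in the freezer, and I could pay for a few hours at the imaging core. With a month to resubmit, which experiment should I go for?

Go for anti-His immunofluorescence on unpermeabilised cells, provided the tag is on the enzyme end of the fusion. Antibodies can't cross an intact outer membrane, whereas sulfo-NHS-biotin can enter through porins.

1. Block live cells in PBS with 1% BSA, then stain on ice with anti-His (about 1:200, one hour) and a fluorescent secondary. Wash, then fix.
2. Include empty vector and an internal His-tagged protein, which should stain only after permeabilisation.
3. Pretreat another aliquot with trypsin (100 µg/mL, 30 minutes, 37°C), which should reduce the signal.
4. Image three independent cultures at identical settings.

If the tag is hidden or staining is weak, use trypsin shaving with an anti-His western, showing that the fusion falls clearly more than a soluble, protease-sensitive periplasmic protein such as SurA in the same samples. OmpA is a weaker control because it can survive in leaky cells. Carbonic anhydrase may resist trypsin, so don't rely on losing activity.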